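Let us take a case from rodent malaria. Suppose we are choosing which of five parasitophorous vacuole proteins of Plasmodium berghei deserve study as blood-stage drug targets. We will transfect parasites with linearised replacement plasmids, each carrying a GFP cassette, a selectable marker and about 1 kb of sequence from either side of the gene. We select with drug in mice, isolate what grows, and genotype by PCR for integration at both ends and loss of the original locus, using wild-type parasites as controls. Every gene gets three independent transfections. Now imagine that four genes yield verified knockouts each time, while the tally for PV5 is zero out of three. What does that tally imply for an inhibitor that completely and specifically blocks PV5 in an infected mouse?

Consider what a parasite goes through after losing PV5. It enters the mouse as a merozoite still carrying protein made before transfection, invades a red cell, and runs down that inheritance over the next cycle or so. Its descendants must then build a vacuole, feed and divide roughly daily, under drug selection and past the spleen, for a week or more before you see them. Your tally therefore tests sustained blood-stage multiplication without PV5, in the same setting where an inhibitor would act.

Could the parasite never have lost the gene, because the locus resists recombination? To explain your result, integration there would have to be far rarer than at the other four loci, three times running. P. berghei integrates linear DNA with 1 kb arms reliably at most loci, and twelve successes show that your transfection and selection work. A faulty construct or damage to a neighbouring gene remains possible, but locus-specific failure is less likely than a real need for PV5. Recovering integrants with the same arms while restoring the gene would check this.

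The parasite might instead survive deletion but multiply too slowly to be recovered. Moderately impaired knockouts usually still emerge, only later, so this would require a substantial defect. That leaves death versus severe slowing unresolved, but either favours an inhibitor. A drugged parasite would also lose the function abruptly, with even less time to adjust than a knockout has.

The likeliest reading is that PV5 is essential or very important for asexual blood-stage growth, so an inhibitor that completely and specifically blocks its function should stop or strongly suppress the rise in parasitaemia. The tally does not tell you the speed of killing or whether treatment would cure the mouse. I would prioritise PV5 and use conditional depletion to confirm the requirement and find when in the cycle the parasite fails.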